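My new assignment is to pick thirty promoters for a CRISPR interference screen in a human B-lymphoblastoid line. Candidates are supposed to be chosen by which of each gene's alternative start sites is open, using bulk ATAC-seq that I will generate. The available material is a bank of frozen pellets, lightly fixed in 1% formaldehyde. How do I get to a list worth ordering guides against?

My list depends on seeing open start sites above background, so the first decision comes at the bench. Fixation has already weakened promoter signal, and tagmenting at the ordinary 37 °C would leave recoverable signal behind. I could end up overlooking modestly open promoters.

For fixed B-cell nuclei, a 55 °C reaction boosts transcription start site (TSS) enrichment by a factor of about 1.5. With unfixed nuclei I would stay at 37 °C, since heating makes their enrichment worse.

So I'll incubate roughly 20,000 nuclei with Tn5 for 30 minutes at 55 °C, reverse crosslinks with SDS and proteinase K for 15 hours at 65 °C, then purify, amplify and size-select. Extra mitochondrial reads come with this, and I'll allow for them in the sequencing order. The slight drift of coverage away from enhancers doesn't hurt a promoter list.

My quality table needs TSS enrichment and mitochondrial fraction beside fraction of reads in peaks, which is almost blind to this improvement. I'll choose the thirty targets from start sites reproducibly open across replicate 55 °C libraries.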